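One strain of nematode larvae can be ready for antibody staining after a brief digestion, while another needs much longer. Nobody knows why. Until the outer cuticle is loosened, antibodies miss internal cells, and a protein that is present looks absent. The general point is that a treatment acts only where it can get in.

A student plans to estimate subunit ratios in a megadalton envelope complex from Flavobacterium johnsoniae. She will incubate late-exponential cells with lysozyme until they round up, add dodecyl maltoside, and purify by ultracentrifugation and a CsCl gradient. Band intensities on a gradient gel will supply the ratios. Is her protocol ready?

Notice that a large molecule is applied outside a covering to work on something beneath. Such treatments often fall short, even when the specimen visibly changes.

| Larvae | Bacteria |
|---|---|
| Antibody | Lysozyme |
| Cuticle | Outer membrane |
| Internal protein | Peptidoglycan |
| Cells left unstained | Wall left undigested |

Rounding does not prove complete digestion. Remaining fragments are thought to gather OmpA-like proteins into particles that purify with the complex. Any that match a subunit in size will inflate its apparent share.

The remedies differ, because larvae must stay largely whole and these bacteria need not. She should lyse with detergent first, clarify, and pellet at 140,000 × g. She should then resuspend in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA for 15 minutes at 37 °C, and pellet again to leave the released proteins behind. After the gradient, she should identify each major band by mass spectrometry before measuring it.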